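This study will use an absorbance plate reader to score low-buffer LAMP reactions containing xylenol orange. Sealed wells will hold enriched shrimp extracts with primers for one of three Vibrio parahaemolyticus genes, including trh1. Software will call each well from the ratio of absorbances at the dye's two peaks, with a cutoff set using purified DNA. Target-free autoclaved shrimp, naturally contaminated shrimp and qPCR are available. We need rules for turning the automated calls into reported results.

The primary analysis will compare detection limits in shrimp, gene by gene. The reader measures the same pH response as the eye, and a trh1 primer set can amplify from spiked, autoclaved shrimp with no clear shift in this dye. Neither calibration on purified DNA nor correct calls for other genes excludes that failure, so agreement will not be pooled across genes.

Replicate 2.5 g portions will receive 0, 1, 10, 100, 1,000 or 10,000 CFU and undergo the study's enrichment and extraction. Each extract will supply both a plate well and a qPCR reaction. We will tabulate the fraction positive at each level and take the lowest consistently detected level as the limit, provided unspiked controls remain negative. Paired testing will then extend to the naturally contaminated shrimp.

Clear positive calls with valid controls will stand. Negative calls will stand alone only for genes that match qPCR in both sample sets. For any gene with a worse absorbance limit or unfinished validation, we will retest negative extracts and report the qPCR result.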